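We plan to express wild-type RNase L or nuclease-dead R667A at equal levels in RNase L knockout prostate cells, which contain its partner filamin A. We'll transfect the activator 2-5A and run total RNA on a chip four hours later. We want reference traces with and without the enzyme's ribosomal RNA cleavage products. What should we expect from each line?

Background cleavage by endogenous enzyme is the obvious worry, but your knockout removes it.

You are using a single substitution in a protein with several jobs, and such changes can spoil more than one. In the kinase Fes, for example, mutating a partner-binding pocket may also upset a surface that switches on catalysis.

This misleads when a downstream effect could stem from either loss. R667A fails to restrain migration, possibly through altered partner binding, while inactive Y312A succeeds, so claims about migration need several routes to inactivity.

You, however, want only samples with and without cleavage. R667A may well have other defects, but none will make a dead nuclease cut. Go ahead with your two constructs. Expect discrete cleavage products beneath the 28S and 18S bands with wild type, and intact ribosomal RNA without those products with R667A.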